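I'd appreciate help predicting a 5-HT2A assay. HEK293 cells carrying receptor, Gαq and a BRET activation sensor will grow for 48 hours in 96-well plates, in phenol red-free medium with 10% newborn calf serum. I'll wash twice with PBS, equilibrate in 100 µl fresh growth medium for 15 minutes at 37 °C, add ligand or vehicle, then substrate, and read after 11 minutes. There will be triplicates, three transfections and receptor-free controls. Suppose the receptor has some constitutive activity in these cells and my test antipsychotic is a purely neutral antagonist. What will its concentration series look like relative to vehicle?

A neutral antagonist occupies the receptor without changing its spontaneous activity, so it lowers signalling only when there is an agonist to displace. Calf serum supplies one, because platelets release serotonin during clotting. Unless the serum is dialysed or stripped, 10% medium can contain roughly tens to hundreds of nanomolar serotonin, or more depending on the lot, which is enough to activate 5-HT2A substantially. Your PBS washes remove the old medium, but the fresh growth medium restores the agonist just before the assay. The vehicle wells will therefore report constitutive activity plus serotonin stimulation.

Your antipsychotic should consequently give a concentration-dependent fall in activation below vehicle, seen as lower BRET if your sensor's signal rises with activation. The curve will level off at about the true constitutive activity, and the compound will look like an inverse agonist despite being neutral. Its apparent potency will depend on the competing serotonin and on how closely binding approaches equilibrium in 11 minutes. Receptor-free controls should stay flat, so they will not reveal the problem.

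To distinguish the two behaviours, wash thoroughly, then equilibrate and assay in serum-free buffer such as Tyrode's or HBSS, ideally after growth in dialysed serum. Include a known inverse agonist to confirm that constitutive activity is detectable. Under those conditions, the neutral antagonist's series should lie flat at the vehicle level.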